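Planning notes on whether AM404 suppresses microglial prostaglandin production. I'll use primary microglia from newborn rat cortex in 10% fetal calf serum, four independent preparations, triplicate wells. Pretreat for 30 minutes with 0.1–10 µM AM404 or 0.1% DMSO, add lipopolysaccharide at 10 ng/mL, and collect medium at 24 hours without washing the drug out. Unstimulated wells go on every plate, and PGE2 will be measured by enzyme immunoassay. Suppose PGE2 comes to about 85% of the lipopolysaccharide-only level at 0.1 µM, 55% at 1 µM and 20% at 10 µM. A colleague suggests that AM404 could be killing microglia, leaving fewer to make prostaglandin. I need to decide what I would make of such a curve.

Your colleague's idea is reasonable in principle, because AM404 is a fatty amide that can disturb membranes at high concentrations, and it stays on the cells for 24 hours. To explain your curve, though, it would have to remove roughly 45% of the producing cells at 1 µM and 80% at 10 µM, early enough to prevent PGE2 accumulating. Albumin in 10% serum binds much of such a lipophilic compound, and plastic takes up some more, so the free concentration will be well below nominal. Killing on that scale is unlikely, especially at 1 µM. Some loss at 10 µM is possible, but would not explain the graded fall below it.

I also considered what the drug's arachidonoyl chain might do. Hydrolysis could release arachidonic acid, but extra substrate would tend to raise PGE2. AM404 carried into the immunoassay lacks the prostaglandin ring, so it should be poorly recognised, and cross-reaction in the usual competitive format would also read as more PGE2. Neither would readily produce your decline.

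DMSO can dampen inflammatory responses, but 0.1% should have little effect, and it cannot create a dose response if it is constant across wells. Use the lipopolysaccharide plus DMSO wells as your 100% reference, with the unstimulated wells showing the baseline.

I would read the curve as concentration-dependent suppression of lipopolysaccharide-induced PGE2 production, with half inhibition at roughly 1–2 µM nominal AM404 in 10% serum and about 80% inhibition at 10 µM. That fits its known ability to inhibit cyclooxygenase, although this experiment does not separate enzyme inhibition from reduced COX-2 induction or substrate supply. A live-cell count on the same wells after collecting the medium would answer your colleague cheaply, and I would expect it to show little or no loss.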